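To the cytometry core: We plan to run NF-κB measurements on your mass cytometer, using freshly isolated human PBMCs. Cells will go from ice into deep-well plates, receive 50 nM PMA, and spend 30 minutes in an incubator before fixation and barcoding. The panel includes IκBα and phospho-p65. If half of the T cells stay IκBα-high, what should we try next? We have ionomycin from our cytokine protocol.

That fallback treats an ingredient needed for a downstream product as the likely gap in an upstream signal. Upstream events often have fewer requirements, and when the stimulus is already sufficient, strengthening it can hide a handling fault.

Ionomycin matters for cytokines, whereas PMA probably gets to IκB kinase through protein kinase C without help. You could blame T cell biology for a weak response and carry a problem such as slowly warming plates into every experiment.

In fluorescence cytometry of overnight-cultured PBMCs, 50 nM PMA alone activates NF-κB in practically all T and B cells at 30 minutes. We suspect the same for fresh cells on our instrument, but it needs confirming. First check whether you have two peaks or one shifted peak overlapping vehicle. Then repeat with new PMA, prewarmed cells and a 37°C water bath, stopping with ten volumes of fixative for 10 minutes at 37°C. Run overnight-cultured cells alongside, whose lymphocytes should shift as a whole. Unshifted monocytes are acceptable, provided that they respond to 100 ng/mL ultrapure LPS.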